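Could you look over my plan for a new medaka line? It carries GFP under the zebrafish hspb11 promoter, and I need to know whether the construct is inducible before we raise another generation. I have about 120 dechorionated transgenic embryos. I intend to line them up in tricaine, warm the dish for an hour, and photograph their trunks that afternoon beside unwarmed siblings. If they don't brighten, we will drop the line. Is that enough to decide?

Anesthetizing embryos before warming is the customary way to keep them aligned, but it could make you discard a working line. In zebrafish, this reporter appears to respond to the muscle hyperactivity that mild heat provokes. Tricaine during the heating hour alone abolishes induction, so let your embryos move until you photograph them.

The evidence is limited to one zebrafish line, anesthetic and heating regimen, so check whether it carries over to medaka.

1. Choose a stage with spontaneous movement. Make four groups of 20–30: warmed and unwarmed, each with and without tricaine during that hour. Zebrafish take about 640 μM, but verify that this stills medaka.
2. Start from the zebrafish regimen of one hour at 37 °C, remembering that medaka may need a different temperature. For positioning, use small wells with room to wriggle.
3. Watch whether warming increases movement in the drug-free group. If it doesn't, a dim result says little about your construct. Taller or more frequent spikes from a muscle calcium indicator would also confirm hyperactivity.
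4. Return all groups to plain medium. After 4–5 hours, immobilize them and measure trunk fluorescence in one orientation.
5. Divide the warmed mean by the unwarmed mean within each anesthetic condition. A ratio above one without tricaine and near one with it indicates an inducible, apparently activity-dependent reporter. Judge the line by the drug-free ratio.
6. Check muscle birefringence under polarized light separately, because brightening need not mean injury, and prolonged tricaine can itself reduce birefringence.

If you later try chemical dose series, set a threshold beyond control scatter, such as 1.5-fold, allow for bell-shaped curves, and compare the threshold concentration with lethal ones. Before claiming a mechanism, repeat the test with an independent means of paralysis, since tricaine could have other effects.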